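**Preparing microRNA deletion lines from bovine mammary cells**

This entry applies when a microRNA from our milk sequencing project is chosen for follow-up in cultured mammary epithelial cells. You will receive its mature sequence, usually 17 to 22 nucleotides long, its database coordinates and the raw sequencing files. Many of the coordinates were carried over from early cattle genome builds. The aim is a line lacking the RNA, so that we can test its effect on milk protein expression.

Most people would start by ordering guides against the database coordinates. However, older assemblies leave out most ribosomal DNA (rDNA), so the listed site may not be the only source. Human miR-1275 and miR-4466 are listed on chromosome 6 but also match transcribed rDNA. Results on their origin vary between labs, so test the possibility in cattle before assuming it.

1. **Search the most complete assembly with the mature sequence.** Include a full bovine rDNA unit. Hairpin queries can miss sources because their flanks may belong elsewhere. Chance matches number about 2G/4^L for genome size G and length L, roughly 0.3 at 17 nucleotides. With a unique full-length hit and locus-specific precursor reads, skip to step 6.

2. **Realign the raw reads, keeping multimappers and disabling rDNA filters.** Defaults can discard the evidence. Quantify against one whole rDNA unit, the annotated locus and housekeeping controls. Remember that collapsing many repeats inflates per-locus signal.

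3. **Compare candidates using strand-specific nascent RNA.** PRO-cap marks starts and PRO-seq marks nascent 3′ ends. Seek matching boundaries and reads extending beyond the shared sequence, then confirm the boundaries in another cell type. This establishes transcription only.

4. **For transcribed spacer hits, use NET-seq with α-amanitin and rRNA depletion.** Ribosomal precursor transcription overwhelms run-on signal there. Look for reproducible peaks about 50 nucleotides wide with predicted hairpins.

5. **Estimate what would survive deletion.** Divide mature output from other sources by total mature output. Copy number cannot supply this figure, because it varies between animals and many repeats are silent.

6. **Measure mature RNA in sequence-confirmed clones and parental cells.** This is the deciding step, since deletion may remove the signal even when an rDNA match exists. Use a synthetic RNA pool lacking the target as the blank. Dicer or Microprocessor depletion cannot replace this test, because rDNA-matching RNAs often persist after it.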